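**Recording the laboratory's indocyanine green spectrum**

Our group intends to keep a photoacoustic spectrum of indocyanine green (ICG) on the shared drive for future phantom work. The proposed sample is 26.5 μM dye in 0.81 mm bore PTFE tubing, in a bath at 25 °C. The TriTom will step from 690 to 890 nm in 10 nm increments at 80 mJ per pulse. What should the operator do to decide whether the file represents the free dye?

A curve saved straight from this scan would misrepresent both the positions and the relative heights of free ICG's bands. They lie near 720 and 780 nm in a cuvette, but in this tubing they are about 20 nm redder and more nearly level.

1. Prepare ICG, 99.2 mM copper sulfate and nickel sulfate, matched to a peak optical density of 1 per centimeter, so that the absorbers are comparable.
2. Measure each solution's cuvette spectrum, A(λ). Each tube will be judged against its own solution.
3. Load four identical tubes with the three absorbers and water, and scan them together. A scanner fault will then reach the sulfates as well as the dye.
4. View the cross-sections before averaging, which hides their shape. Expect fairly even sulfate discs and an ICG ring, probably from dye adsorbing to the PTFE. Even a filled disc still needs the spectral comparison.
5. Segment each tube and subtract the background to obtain its mean signal, S(λ).
6. Calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ). This removes the wavelength dependence that the tubes share.
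7. Compare P with A for nickel, and then for ICG. Copper matches automatically and proves nothing. Agreement for nickel alone places the discrepancy in the ICG sample, although it cannot separate the container from the dye. If nickel also disagrees, investigate the measurement before judging ICG.
8. If ICG shows the ring and shift, flush its tube with water and rescan to look for retained dye.
9. Try another tube material, followed by fresh dye at lower pulse energy. Neither is a proven remedy, so repeat the comparison each time.
10. Whenever nickel matches and ICG does not, leave the calibration unchanged and do not file that curve as the free-dye reference, even with 20 nm subtracted.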